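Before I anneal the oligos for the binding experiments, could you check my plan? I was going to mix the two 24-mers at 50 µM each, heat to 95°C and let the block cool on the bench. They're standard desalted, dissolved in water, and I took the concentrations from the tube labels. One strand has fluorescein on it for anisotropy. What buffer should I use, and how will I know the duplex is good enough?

Your plan is fine once you add salt, as the duplex won't form reliably in water. Use 10 mM Tris pH 8, 100 mM NaCl and 0.1 mM EDTA, added from a 10x stock. Heat at 95°C for 3 to 5 minutes, then let the block cool to room temperature under foil.

Measure both stocks by A260 first, since label values can be off by 10 to 20%. Use each strand's extinction coefficient, including the dye's contribution. Add a 10% excess of the unlabelled strand so that all the fluorescence ends up in duplex. If your protein also binds single-stranded DNA, aim for 1:1 or gel purify the duplex.

To check it, run about 1 pmol beside the labelled strand alone on a cool 15% native polyacrylamide gel in 0.5x TBE, and image the fluorescein. Leave tracking dyes out of those lanes, as they can obscure bands. You want one slower band containing roughly 95% or more of the signal. If free strand remains, add more complement and reanneal.

Desalted is usually fine for the unlabelled strand. If you see free dye or a ladder of shorter products, gel purify or reorder the labelled strand HPLC purified.

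Store aliquots in the dark at -20°C, and run the binding experiments at pH 7.5 to 8 if you can, because fluorescein dims below pH 7.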